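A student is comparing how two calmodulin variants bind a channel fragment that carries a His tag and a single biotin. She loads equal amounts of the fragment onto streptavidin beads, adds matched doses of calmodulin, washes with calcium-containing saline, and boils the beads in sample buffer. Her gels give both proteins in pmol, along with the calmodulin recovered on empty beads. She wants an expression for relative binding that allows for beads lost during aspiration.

The fragment is anchored through biotin, which withstands these washes whether or not calmodulin binds. Dividing by bait misleads when prey changes bait retention, as can happen on metal beads washed with imidazole. That cause is absent here.

Let B be bait input, f the prey bound per bait, and r the fraction recovered after handling. Measured bait is rB, and prey after subtracting the empty-bead background is rfB. Their ratio is f, and the cancelled r contains no information about binding. She should normalize as usual and report f(mutant) / f(wild type).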